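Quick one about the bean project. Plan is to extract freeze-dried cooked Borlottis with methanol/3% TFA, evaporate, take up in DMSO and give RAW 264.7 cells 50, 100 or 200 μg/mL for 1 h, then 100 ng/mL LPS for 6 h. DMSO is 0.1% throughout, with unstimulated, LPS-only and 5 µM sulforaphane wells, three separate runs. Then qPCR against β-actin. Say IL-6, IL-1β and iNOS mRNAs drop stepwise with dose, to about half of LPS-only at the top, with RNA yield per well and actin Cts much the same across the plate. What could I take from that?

My first thought is whether the cells are simply unwell at the higher doses, since that could lower inducible transcripts. To halve the response through toxicity in seven hours, though, I'd expect appreciable cell loss or a broad decline in RNA. Steady RNA yields and actin Cts argue against that, and also show that the reference gene isn't creating the drop. Subtler stress remains possible, but nothing here points to it.

Then I wonder about TFA, because evaporation can leave some behind, particularly as salts, and the DMSO control wouldn't contain it. If I generously allow it to be 10% of the extract's mass, the top dose delivers 20 µg/mL, or roughly 0.2 mM. Against tens of millimolar bicarbonate, that barely moves the pH, and trifluoroacetate at that level is an unlikely cause of a twofold suppression. I'd dry the extract thoroughly, but I wouldn't discount the result on that account.

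I also notice that the extract is still present when LPS arrives. Bean tannins could bind some LPS, so part of the effect might occur outside the cell. With serum protein presumably competing for those tannins and a strong LPS dose, they would have to remove most of the available LPS to halve the response. I doubt that dominates, and it concerns how the extract works more than whether it does.

So, provided LPS induces well and sulforaphane suppresses as expected, I'd take the result at face value: the cooked Borlotti extract dose-dependently dampens LPS-induced IL-6, IL-1β and iNOS mRNA in RAW 264.7 cells, by about half at 200 µg/mL, without evident cell loss. That is reasonable evidence of anti-inflammatory activity in this model. It doesn't yet identify the active compounds or pathway, or show an effect of eating beans. I'd next measure secreted IL-6 and nitrite at about 24 hours, with viability alongside.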